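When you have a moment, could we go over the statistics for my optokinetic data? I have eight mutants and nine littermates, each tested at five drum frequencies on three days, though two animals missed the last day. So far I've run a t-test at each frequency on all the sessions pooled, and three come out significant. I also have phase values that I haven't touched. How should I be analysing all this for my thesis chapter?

Use one linear mixed model of gain, with genotype, frequency (categorical), their interaction and day as fixed effects, and random intercepts for mouse and session within mouse. Pooling sessions treats repeat measurements as independent when you have only 17 animals, so your three significant results may not survive. Keep the two incomplete mice, since the model handles missing days.

Report the genotype effect and interaction, then Holm-corrected differences at each frequency with confidence intervals. Add genotype by day to check for differences in learning.

Analyse phase the same way if values cluster well away from ±180°, and otherwise use circular statistics. Exclude phases where the response is barely above noise.

Plot gain and phase against log frequency, showing each mouse.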